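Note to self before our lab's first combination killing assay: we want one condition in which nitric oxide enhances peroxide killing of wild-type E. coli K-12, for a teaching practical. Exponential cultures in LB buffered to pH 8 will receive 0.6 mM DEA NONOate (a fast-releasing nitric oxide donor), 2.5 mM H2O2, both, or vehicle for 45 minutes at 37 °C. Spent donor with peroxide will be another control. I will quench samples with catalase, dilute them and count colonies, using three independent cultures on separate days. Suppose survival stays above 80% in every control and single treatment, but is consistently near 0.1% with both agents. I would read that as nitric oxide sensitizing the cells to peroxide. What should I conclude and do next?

Your reading depends on whether anything besides nitric oxide could produce killing that appears only in the combination. Simple addition of two toxicities cannot. Two independent treatments that each spare over 80% should together spare at least about 64%, and 0.1% is several hundred times lower.

The donor also leaves diethylamine and nitrite behind, and its stock is usually alkaline. Any of these might conceivably help peroxide, but the medium is buffered, and spent donor with peroxide supplies those leftovers without killing. The effect therefore needs something that fresh donor provides.

Could release be too slow at pH 8? I know that this donor decomposes more slowly as pH rises, but its half-life at 37 °C should still be on the scale of minutes, allowing substantial release within your exposure. Could killing continue on the plates, exaggerating what happened in the tube? Catalase removes the peroxide and dilution reduces any remaining donor, so that is unlikely. Temporary respiratory arrest by nitric oxide is also a poor explanation, since it should wear off after plating and the donor-only cells form colonies normally. Agreement across three separate days makes a stray dilution error or an odd culture implausible.

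The result also fits established biochemistry. Nitric oxide inhibits respiratory oxidases and can inhibit catalase, which can favour iron-driven DNA damage and prolong peroxide exposure. Your counts would not distinguish those routes, but sensitization is a claim about survival, and a teaching practical does not need the mechanism settled.

If you get these numbers, you can conclude with high confidence that nitric oxide released from the donor strongly sensitizes your K-12 strain to peroxide under these conditions. You will have found the one condition you wanted, so write it into the practical with the same concentrations, timing and controls.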